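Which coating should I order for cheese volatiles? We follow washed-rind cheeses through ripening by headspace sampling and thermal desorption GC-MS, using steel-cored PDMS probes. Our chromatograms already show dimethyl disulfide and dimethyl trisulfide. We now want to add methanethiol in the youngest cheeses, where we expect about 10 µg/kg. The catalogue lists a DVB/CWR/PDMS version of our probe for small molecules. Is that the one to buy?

Thiol recovery depends on more than the coating. Steel-cored probes can miss methanethiol even with a carbon phase, and may exaggerate polysulfides. Oxidation on steel is a possible but unproven cause.

Buy a thin-film SPME device for surface area and one glass-jacketed PDMS stir bar for capacity. Hang both above 3 g of unstirred cheese in a sealed 20 mL vial for 150 minutes at 40 °C, then desorb them together.

Laboratories report mixed results, so test your cheese with methanethiol alone near 10 µg/kg. Its peak should appear without the polysulfides growing.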